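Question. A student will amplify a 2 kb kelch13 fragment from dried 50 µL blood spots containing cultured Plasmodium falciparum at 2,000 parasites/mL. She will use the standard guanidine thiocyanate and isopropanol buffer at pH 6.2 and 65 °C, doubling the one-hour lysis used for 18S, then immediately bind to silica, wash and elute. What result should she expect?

Model answer. Haem inhibition is the obvious concern, but silica purification with washing deals with it.

Lengthening a treatment also invites caution, since yield can fall once an optimum is passed. Overnight lysis of such spots can make parasite DNA undetectable while human DNA recovery improves, through an unknown mechanism.

That failure involves a far longer incubation than hers. Doubling one hour gives two, which is within the working range of one to two hours and benefits this long amplicon. That benefit is to the parasite target itself, so it does not rest on a host control. She should proceed with two hours as planned and expect a kelch13 product at this density.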